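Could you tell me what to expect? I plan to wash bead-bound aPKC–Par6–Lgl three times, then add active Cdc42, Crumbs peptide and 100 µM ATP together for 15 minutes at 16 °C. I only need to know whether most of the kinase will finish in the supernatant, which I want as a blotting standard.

You are purifying a complex before using it, which gives loosely bound partners a chance to escape. Weakly binding antibody fragments possibly drop off influenza antigen that way before they can be imaged. Your kinase will probably lose its ADP, after which ATP alone releases most of it and the regulators' contribution is hidden.

That misleads only someone asking what drives release or how fast it goes. You want the endpoint with everything present. Empty complexes come apart with ATP, and ADP-loaded ones come apart essentially completely in 15 minutes with ATP and both regulators. Either way, expect most of the kinase in the supernatant, so use the washed beads directly, without ADP preloading.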